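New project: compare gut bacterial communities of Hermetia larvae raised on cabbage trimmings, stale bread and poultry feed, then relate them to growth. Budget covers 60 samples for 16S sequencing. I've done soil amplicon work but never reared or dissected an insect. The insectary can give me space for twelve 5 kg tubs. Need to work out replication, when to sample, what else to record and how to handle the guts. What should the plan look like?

I'd run four tubs per diet and sample each at two ages. The tub is your replicate, so growth correlations will be exploratory, especially within diets.

1. Practise first. Rear a small batch on each diet and dissect twenty spare larvae. Cabbage releases lots of water and bread moulds, so sort out drainage and feeding now.

2. Start from one cohort. Randomise five-day-old larvae to tubs, about 1,000 each, at 27 °C and 60 to 70% humidity, with mesh lids. Feed equal dry matter every two or three days, roughly 30 mg per larva daily, keeping beds under 5 cm. Wet bread and poultry feed to 65 to 70% moisture. Cabbage is about 90% water, so chop and partly dry it.

3. Sample around days four and ten, before prepupae darken and empty their guts. Cabbage larvae will probably lag, so record stage and weight.

4. Allocate 24 libraries to guts (one pool of ten per tub per date), 24 to matching substrate, three to starting larvae, three to fresh feeds, four to blanks and two to a mock community.

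5. Dissect promptly, without starving the larvae, which shifts the community. Chill on ice, rinse in 70% ethanol and then sterile PBS, snip off both ends, slit the side and lift out the gut with fine forceps. Use whole guts consistently, sterilise tools between pools and freeze at −80 °C. If time is short, freeze larvae whole, though thawed guts tear easily.

6. Record the weight of 30 larvae per tub every two or three days, plus substrate moisture. Add survival, final yield, time to prepupae and feed protein. Measure core temperature and pH in every tub daily from setup, because moist feeds can self-heat on different schedules in the same room, and sampling days alone could miss a peak. Your shallow beds may stay similar, but if the curves differ, report growth and community differences as the combined effect of the feed and the conditions it generated.

7. Use your soil bead-beating and 16S workflow, randomising extraction batches and filtering out chloroplast and mitochondrial reads. Account for repeated sampling of tubs, and include diet when modelling growth, since it drives both growth and microbiota.

Freeze spare pools from every tub, so a failed extraction doesn't cost a replicate.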